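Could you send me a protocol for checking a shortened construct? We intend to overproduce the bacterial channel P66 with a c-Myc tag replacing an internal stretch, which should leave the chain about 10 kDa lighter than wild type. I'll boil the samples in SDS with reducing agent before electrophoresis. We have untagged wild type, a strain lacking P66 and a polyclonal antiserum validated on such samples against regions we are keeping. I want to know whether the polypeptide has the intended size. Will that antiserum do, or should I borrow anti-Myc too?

Most people would start with one Western blot using the antiserum, and that is the right choice here.

A second antibody matters when a conclusion rests on a band missing from a native gel, where complexes stay together. On Blue Native blots of overproduced, c-Myc-tagged P66, antiserum fails to show one mutant's full-size complex although anti-tag detects it. Anti-tag has its own gap, missing the C-terminally tagged protein. Both antibodies detect those mutants on denaturing blots. You are boiling in SDS to size individual chains, so there is no intact complex that you need to see.

1. Grow the construct, wild-type and P66-free strains under matching conditions, and harvest equal amounts of cells.
2. Boil each sample for five minutes in reducing SDS sample buffer, then spin briefly.
3. Load a 10% SDS gel with a molecular weight ladder. Put the construct directly beside wild type so that the shift is easy to judge.
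4. Run until the region from 50 to 75 kDa is well spread, and transfer to a membrane.
5. Block, incubate with antiserum at its validated dilution, wash and add the secondary antibody. Wash again and take an unsaturated image.
6. Disregard any bands that also appear in the strain lacking P66.
7. Plot the logarithm of marker mass against migration distance, and read off the apparent masses of both proteins. Give most weight to the difference between them, since gel estimates are approximate.

A specific band roughly 10 kDa below wild type is consistent with your design, and you can record it as a monomer of the expected apparent size. There is no need to borrow anti-Myc. Go ahead with the antiserum you have.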